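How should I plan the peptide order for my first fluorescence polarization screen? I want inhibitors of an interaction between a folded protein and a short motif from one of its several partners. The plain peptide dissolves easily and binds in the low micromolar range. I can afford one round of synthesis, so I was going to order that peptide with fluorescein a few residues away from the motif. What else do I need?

Before ordering, look for a tighter partner at the same site, because that may be the better peptide to label. A dye can make a soluble peptide insoluble even when placed away from the motif. This is hard to predict and does not apply to every dye or position. A weak tracer also stays mostly free, and adding protein to compensate makes inhibitors look weaker.

1. List partners that may share the site. Look for common key residues, interchangeable motifs and mutations that disrupt both interactions, even if overall similarity is low.

2. Label the tightest one likely to stay soluble, keeping fragment boundaries known to bind. Order your own peptide unlabeled, and treat its labeled version as an optional extra.

3. Check that the tracer stays dissolved, then measure its Kd by titrating a protein construct whose site is not masked by an autoinhibitory segment.

4. Set total protein to P = Kd × f/(1 − f) + f × L, where L is total tracer and the bound fraction f is about 0.5.

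5. Titrate your unlabeled peptide to roughly twenty times its expected inhibition constant. Require a sigmoidal fall toward free-tracer polarization, which validates the tracer and provides your positive control. Fit the full competitive equilibrium, since the IC50 overstates the inhibition constant.

6. Check affinities without labels, for example by calorimetry. Values can differ severalfold, so base working concentrations on your polarization curve and revalidate them in plates with DMSO.

7. Confirm hits against your actual partner by pull-down. Competition shows mutually exclusive binding without proving identical contacts. Hits may block both partners, and compounds selective for yours may be missed.

If no competing ligand exists, or your labeled peptide proves soluble and binds tightly, direct labeling is appropriate.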